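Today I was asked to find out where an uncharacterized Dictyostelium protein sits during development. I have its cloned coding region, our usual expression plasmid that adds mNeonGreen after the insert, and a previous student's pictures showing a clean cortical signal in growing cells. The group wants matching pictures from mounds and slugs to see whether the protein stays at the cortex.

Those pictures cannot tell me whether the tag will last. When mNeonGreen ends the chain, its exposed C-terminus seems to make it vulnerable during development, and most of the fluorescence may be gone in slugs. I could mistake that for departure from the cortex.

So my first question is which end of this protein tolerates a tag. If the N-terminus does, I want mNeonGreen in front, followed by a linker and the protein. If only the C-terminus does, I want Achilles there.

Since I don't know yet, I will make both and carry the existing fusion along, all with one backbone and promoter. That also tests the concern itself, which matters because labs disagree and the benefit of reversal is established only for Lifeact.

At fixed settings, I'll record background-subtracted intensities from growing cells and from the front and rear of roughly ten fully labeled slugs each. Retention is median slug intensity over median growing-cell intensity. I'll drop anything far below Achilles, look for aggregates, and confirm the survivor's location with an independent marker.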